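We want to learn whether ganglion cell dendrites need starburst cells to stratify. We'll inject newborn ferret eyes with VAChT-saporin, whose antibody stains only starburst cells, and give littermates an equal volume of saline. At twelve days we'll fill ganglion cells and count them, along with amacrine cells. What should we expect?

Needle injury is the usual worry, but your saline group covers that. My concern is that you are judging what a reagent kills by what it stains. Death depends on uptake and vulnerability in living cells, so casualties can lie far from the target, where nobody is counting.

Your counts stop at the inner retina. Expect them to look reassuring, with most starburst cells gone and most ganglion cells present. Yet in ferret kits injected somewhat later than yours, this immunotoxin can remove horizontal cells as thoroughly as its target, for unknown reasons. You could end up blaming one cell type for dendritic changes in a retina missing two.

Reserve some twelve-day eyes for vertical sections, matched for eccentricity. Stain for ChAT, Brn3a and calretinin, and count each class separately through the whole depth, finding horizontal cells at the outer edge of the inner nuclear layer. Confirm any shortage with calbindin. If they are substantially depleted, attribute altered stratification to the treatment and leave the starburst contribution unresolved.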